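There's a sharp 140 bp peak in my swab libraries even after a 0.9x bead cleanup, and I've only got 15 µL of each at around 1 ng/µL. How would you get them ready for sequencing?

That peak is almost certainly adapter dimer. I'd pool the libraries first and then clean the pool at 0.8x, because 15 ng per library leaves little room for individual losses. This assumes they are already indexed and the real library is mostly above 250 bp.

Use the traces to estimate each library's molarity over roughly 200 to 1,000 bp, and balance on that, since Qubit counts the dimer too. Pool no more than half of each in a low-bind tube, keeping the rest as insurance. Put any that are mostly dimer in a separate pool, and add blanks at a fixed volume.

Measure the pool volume, bringing it to at least 50 µL with 10 mM Tris, and add 0.8 volumes of well-mixed, room-temperature beads. Bind for five minutes, wash twice with fresh 80% ethanol, dry briefly without letting the pellet crack, and elute in about 20 µL. Keep the supernatant until you've checked recovery. Run another high-sensitivity trace and repeat the cleanup if the peak remains, as two rounds are often needed. Aim for under about 0.5% dimer by molarity for a patterned flow cell, because short fragments cluster preferentially.

You probably have enough material, since 1 ng/µL at 400 bp is about 3.8 nM and pooling lets you concentrate it. Quantify the final pool by qPCR and check the facility's minimum. If you fall short, run three or four cycles with P5 and P7 primers after removing the dimer, then clean again. Amplifying a pool can swap indexes, so this is best done only with unique dual indexes.

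If the dimer survives two rounds, or the library sits close to 200 bp, size select the pool on a Pippin or a 2% gel, accepting lower recovery for a sharper cut. Samples with no visible library smear need remaking, ideally with more input and, for a ligation prep, adapter diluted to the kit's low-input recommendation.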